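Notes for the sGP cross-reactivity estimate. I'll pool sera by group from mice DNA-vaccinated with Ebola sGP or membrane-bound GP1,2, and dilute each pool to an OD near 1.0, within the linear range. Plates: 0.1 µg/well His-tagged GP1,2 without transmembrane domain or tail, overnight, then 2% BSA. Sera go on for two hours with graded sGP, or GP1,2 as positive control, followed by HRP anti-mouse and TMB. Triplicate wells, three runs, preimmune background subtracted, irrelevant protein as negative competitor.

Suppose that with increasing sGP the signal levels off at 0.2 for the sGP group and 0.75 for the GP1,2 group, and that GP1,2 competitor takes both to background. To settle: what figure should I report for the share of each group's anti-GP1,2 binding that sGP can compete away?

Each antibody in a pool can bind the coated GP1,2, be occupied by competitor, or remain free and wash away. Antibodies recognizing only sGP, or only the missing membrane anchor, never contribute, so the denominator is binding to the coated ectodomain.

During incubation, a cross-reactive antibody might escape soluble sGP by binding the plate with both arms. This would understate competition, but escape should diminish as sGP rises. Both curves level off, and soluble GP1,2 overcomes the same avidity advantage completely, so the residual signal is best explained by antibodies that recognize sGP poorly or not at all.

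Alternatively, sGP could stick to the well and retain antibody through the washes. It would have to supply much of the 0.75 residual to alter the interpretation, which is unlikely on a blocked plate where the anti-sGP pool falls to 0.2. At detection, linearity and background subtraction make OD a reasonable measure of retained antibody.

Taking each uncompeted signal as 1.0, report about 80% competed for the sGP group and 25% for the GP1,2 group, using 1 − (plateau OD/uncompeted OD) with each run's actual values. These are shares of each pool's ELISA binding signal, rather than counts of antibody molecules.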